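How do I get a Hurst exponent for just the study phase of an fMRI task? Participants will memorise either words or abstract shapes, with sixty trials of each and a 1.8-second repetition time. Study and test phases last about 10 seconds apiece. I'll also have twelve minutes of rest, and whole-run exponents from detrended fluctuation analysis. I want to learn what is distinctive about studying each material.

Best answer: Each episode is too brief to analyse alone, so you must chain many together. Chaining can change measured scaling in its own right, perhaps by modifying the rhythm of events or shortening the usable range. With your whole-run values as the baseline, studying would probably seem to increase persistence for both materials, whatever the brain was doing.

Expect joined task segments generally to score above intact runs and near segmented rest, while still distinguishing conditions locally. For each region, material and phase, cut equal segments from stimulus onset and join the sixty in order. Shuffle equally long pieces of rest into a series of matching length. Use quadratic detrending, and fit small scales that are straight in every condition. Then compare words with shapes, study with test, and each with segmented rest, one region at a time.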